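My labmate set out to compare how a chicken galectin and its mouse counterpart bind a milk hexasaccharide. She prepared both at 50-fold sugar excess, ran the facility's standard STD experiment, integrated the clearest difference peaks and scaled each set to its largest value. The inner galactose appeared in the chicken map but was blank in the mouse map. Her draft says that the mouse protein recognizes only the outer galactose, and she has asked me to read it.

An STD peak requires a proton both to receive saturation while bound and to remain observable afterward. Exchange between the free and bound states can broaden a binding-site proton beyond detection, even with sugar in large excess. Her blank could therefore mark an important contact, with the outer galactose reaching 100% simply because it stayed sharp.

The draft lacks the comparison that would distinguish these readings. She should record the sugar alone in matching buffer, field and temperature, then overlay each galectin's off-resonance spectrum, without a relaxation filter. Widths and heights need checking for all assigned signals, including those she did not integrate. Lines already broad in the free sugar remain undetermined.

If the mouse protein selectively and severely broadens the inner galactose, she should withdraw its percentage map. Both galactoses would then probably participate, one shown by broadening and the other by STD, and the species comparison should be qualitative. Sharpening on adding lactose as a competitor would support this. If the inner residue stays sharp, "no contact detected" is justified.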